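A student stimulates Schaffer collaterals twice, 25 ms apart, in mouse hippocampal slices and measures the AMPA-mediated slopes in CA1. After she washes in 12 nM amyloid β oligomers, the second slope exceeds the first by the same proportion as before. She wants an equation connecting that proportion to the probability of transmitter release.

Each response is roughly release multiplied by receptor availability, so

ratio = (release₂/release₁) × (availability₂/availability₁).

Raising release probability lowers the first factor. Desensitizing receptors beforehand could raise the second, leaving the product unchanged. A constant ratio therefore cannot exclude altered release, which low oligomer doses can increase and higher doses decrease.

Measure release with FM1-43 or pHluorin imaging, where availability drops out. For support, push the second factor toward one with 100 µM cyclothiazide in both groups. Masking is unreplicated and labs dispute desensitization's contribution, so check cyclothiazide's own effect against time-matched controls.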